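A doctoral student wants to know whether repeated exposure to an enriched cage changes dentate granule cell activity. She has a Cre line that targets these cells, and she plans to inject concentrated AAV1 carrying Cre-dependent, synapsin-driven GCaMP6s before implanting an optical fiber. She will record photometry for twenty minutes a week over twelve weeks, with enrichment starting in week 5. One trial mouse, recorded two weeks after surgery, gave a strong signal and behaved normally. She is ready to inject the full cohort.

**Question 1. What should she change before injecting, and why?**

She should switch to GCaMP6f. A slow indicator is attractive for cells that seldom fire, but abundant GCaMP6s or jGCaMP8s in granule cells can make mice epileptic. Generalized seizures are most likely 6–8 weeks after injection, so one healthy mouse at week 2 tells her little. With a fiber they may begin as early as weeks 2–4. Neither the synapsin promoter nor Cre restriction protects her, because expression in granule cells alone is enough. GCaMP6f seldom has this effect, and that matters more than the small signals it misses.

**Question 2. How should she choose a dose and check it?**

She should follow fiber-implanted mice given a range of dilutions for all twelve weeks, then adopt the weakest dose with a usable signal. This is indispensable if she keeps GCaMP6s. Roughly fiftyfold dilution makes seizures much less likely, though it may not leave enough signal.

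Every week, these mice and GFP controls need 24–48 hours of EEG with EMG and video. She should measure 19–23 Hz power in a 5-second window that slides by 2 seconds, flag values more than 2–3 standard deviations above baseline, and examine each candidate herself. Seizures often die down later, so a quiet final week cannot clear an animal. The supporting evidence is slim, so GCaMP6f needs this check too.

**Question 3. If activity climbs by week 7, can she credit enrichment?**

She cannot do so from that rise alone, because indicator-driven excitability could follow the same schedule. She needs mice without enrichment recorded equally long after injection. She should also scan the photometry for enormous events that creep upward, surge, remain high and then fall, remembering that twenty-minute sessions are no substitute for EEG. Any mice with seizures must be reported and given a separate analysis.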